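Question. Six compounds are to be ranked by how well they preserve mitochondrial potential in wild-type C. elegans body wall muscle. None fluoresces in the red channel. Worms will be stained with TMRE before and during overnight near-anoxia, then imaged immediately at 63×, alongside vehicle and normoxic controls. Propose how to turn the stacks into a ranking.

Model answer. Compound fluorescence, the obvious hazard, is excluded by the information given.

The difficulty is that brightness must stand for health in cells that are accumulating damage. If the damage itself takes up the indicator, a badly injured cell can score as a protected one.

Hypoxia generates mitochondrial protein aggregates, even in wild types, and TMRE stains them for reasons not yet known. These puncta are expected to inflate the signal and mask depolarization. A compound that increases aggregation could thus outrank one that preserves potential.

The puncta should be excluded and scored on their own. Subtract background from unsaturated single slices, and segment mitochondria loosely enough to retain dim ones. Calibrate spot detection against blinded hand annotation, then apply it unchanged to all groups. Remove each spot plus a border of one optical resolution width. Rank compounds by the per-worm median of the remaining pixels, relative to same-day normoxic controls, and list puncta per field and excluded area beside each. Validate the ranking by checking that it holds across reasonable detection settings.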